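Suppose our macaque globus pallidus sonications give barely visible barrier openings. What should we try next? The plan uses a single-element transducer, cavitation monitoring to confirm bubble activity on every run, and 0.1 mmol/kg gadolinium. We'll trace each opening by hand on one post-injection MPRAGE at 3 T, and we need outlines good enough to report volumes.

Most people would blame dead microbubbles, but your cavitation monitoring would catch those. Consider instead that you're seeking a slight change with a method built to emphasise normal anatomy. The more strongly a background varies, the better it camouflages a weak label. Enhancing pallidum can resemble adjacent white matter on MPRAGE, so a successful sonication may be reported as tiny. The tempting next step, FLASH, reduces that camouflage but leaves circulating gadolinium bright, so larger outlines might just contain more vessels.

Try T1-SPACE, the T1-weighted 3D turbo spin echo with variable flip angles, because it tackles the blood signal too. Flow dephases along the echo train while leaked agent stays bright. Begin with TR 700 ms, TE about 6.4 ms and 0.5 mm voxels. Shorten the train if foci blur, and add averages if noise dominates. It hasn't helped in every lab, so compare it with MPRAGE within sessions, alternating which comes first. Believable foci should lie along the beam, with large vessels dark and nothing similar on the unsonicated side.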